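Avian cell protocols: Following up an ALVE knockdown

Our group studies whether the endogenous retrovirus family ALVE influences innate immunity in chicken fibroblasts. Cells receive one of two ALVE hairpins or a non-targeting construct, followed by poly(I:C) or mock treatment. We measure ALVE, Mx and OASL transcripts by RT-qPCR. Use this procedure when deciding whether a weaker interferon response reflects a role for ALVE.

1. Add about five other endogenous retrovirus families, chosen by expression or inducibility, including distant ones without hairpin matches. This matters most, because losing ALVE RNA might reduce interferon or NF-κB activity at their promoters, which off-target software cannot foresee.
2. Align and cluster each family's copies, then place primers where each cluster varies least, to cover most copies. Reject pairs that amplify ALVE, since they would mimic a wider knockdown.
3. Run everything on the first validation plate, keeping hairpins and treatments separate, since effects may differ. Include no-RT wells, because genomic copies also amplify.
4. Subtract the reference Ct from each family's Ct, then subtract the same difference for non-targeting cells to obtain ΔΔCt. The remaining fraction is 2^(−ΔΔCt). Call a family unaffected only when its confidence interval excludes a meaningful reduction, because noise can hide one.
5. If others decrease, ascribe the phenotype to lower expression of several families after ALVE targeting. Otherwise, limit the specificity claim to your panel.

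Evidence for cross-family decreases is limited and the mechanism is unconfirmed, so let this plate show whether they occur in chicken cells.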